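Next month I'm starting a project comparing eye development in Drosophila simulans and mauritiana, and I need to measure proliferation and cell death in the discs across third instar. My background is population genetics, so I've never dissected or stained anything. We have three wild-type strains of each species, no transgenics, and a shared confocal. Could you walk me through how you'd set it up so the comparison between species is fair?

The main thing is to compare discs at the same developmental stage, since the species may develop at different rates.

1. Spend two weeks practicing dissections, leaving discs attached to the mouth hooks until mounting.
2. Rear all six strains together at 25 °C, with about 40 larvae per vial. Collect at the molt to third instar and sample 12, 24, 36 and 48 hours later.
3. Aim for ten larvae of one sex per strain and time, across three batches, scoring one disc each.
4. Fix for 20 minutes in 4% formaldehyde. Stain with mouse anti-PH3 for mitoses, rabbit anti-cleaved Dcp-1 (1:200) for death, rat anti-Elav for photoreceptors, and DAPI. Avoid substituting cleaved caspase-3, which can miss normal death in eye discs. Process both species together, and check Dcp-1 in each using irradiated or heat-stressed larvae. That confirms staining works, but not that it detects normal death, so also pilot untreated discs, looking just ahead of the furrow. Dcp-1 signal there varies between labs, and a blank doesn't prove nothing dies.
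5. Take full stacks at 1 to 2 µm steps with fixed settings. Count blind, ahead of and behind the furrow separately, normalizing to area and using ommatidial rows as your stage measure.
6. Fit counts with a mixed model, with strain nested within species. Your real replication is three strains each.

Both stains are snapshots. Dying cells clear quickly, so low or equal counts don't establish equal total loss, and PH3 also depends on how long mitosis lasts. Anchor them with disc growth curves, adult ommatidial counts and facet size, using tibia length to account for body size.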